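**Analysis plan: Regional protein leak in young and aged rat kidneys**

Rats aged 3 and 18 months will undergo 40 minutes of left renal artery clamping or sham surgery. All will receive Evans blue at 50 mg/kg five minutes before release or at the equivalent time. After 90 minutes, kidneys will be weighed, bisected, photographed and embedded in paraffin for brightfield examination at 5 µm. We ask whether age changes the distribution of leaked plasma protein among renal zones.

Use albumin immunostaining as the primary measure of regional leak. Tubular Evans blue will not be scored, because extravasated dye can escape detection at this thickness even in grossly dark kidneys, concealing any age difference.

**Primary outcome.** A blinded reader will calculate 100 × positive tubules / tubules examined for cortex, corticomedullary boundary and medulla. Positivity requires luminal or diffuse cytoplasmic albumin. Intravascular signal and small reabsorption droplets are excluded. Ages will be compared within zones, with the rat as the unit.

**Controls.** Age-matched shams will define background. Endogenous peroxidase will be quenched, and injured sections will undergo no-primary and diaminobenzidine-only runs to reveal heme-derived color.

**Supporting outcomes.** Cut-surface color and kidney weight as a percentage of body weight will corroborate leak. On adjacent unstained sections, blue erythrocytes will identify blood delivered during reperfusion. Uncolored glomeruli will be recorded as possible failed reflow, with no inference about their barrier.

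**Limits.** The basis for discounting tubular dye is narrow and qualitative, so we will inspect section pairs for it. Staining cannot establish the timing or route of leakage.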